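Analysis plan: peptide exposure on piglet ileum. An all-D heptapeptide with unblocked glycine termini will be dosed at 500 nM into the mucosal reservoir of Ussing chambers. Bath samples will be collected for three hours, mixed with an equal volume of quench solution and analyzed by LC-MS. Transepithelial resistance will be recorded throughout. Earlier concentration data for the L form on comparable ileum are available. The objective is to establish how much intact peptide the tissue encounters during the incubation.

We will plan for substantial degradation. Glycine has no D form, so both ends remain potential peptidase substrates regardless of their neighbors. Treating the dose as constant could overstate final exposure severalfold.

1. We will confirm the free termini on the synthesis record. The estimate below does not apply to capped or cyclic material, or to chains with D-residues at both ends.

2. The working half-life, H, will be twice the L form's. This assumption drives the rest of the design. If the earlier data prove unusable, H will be 80 minutes.

3. Predicted survival will be 2^(−t/H), with t counted from dosing, and will be recalculated at H/2 and 2H. For an H of 80 minutes, about 21% remains at three hours, with a planning range of 4% to 46%.

4. Standards will span bath concentrations of 5 to 600 nM, requiring quantification at 2.5 nM after quenching. Any L comparator may drop below this range.

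5. Acquisition will include products lacking the N-terminal glycine, the C-terminal glycine and both. The L form's principal fragment may be a minor one for the D form.

6. Because the multiplier has little supporting evidence and results conflict between laboratories, a pilot will test it at 0, H/4, H/2, H, 1.5H and 2H. We will regress the natural logarithm of concentration on time, inspect for curvature before extrapolating, and replace H with −0.693/slope if the fit is straight.

7. Parent loss will be attributed to cleavage only if fragments appear alongside it, as uptake and adsorption also deplete the bath. Tissue condition, exposed area and bath volume will be reported because they affect the rate.

8. Resistance experiments will include the parent combined with its main fragments. Fragments in large excess may inhibit the parent, but their importance at naturally formed levels is uncertain, so we will include the concentrations found in the pilot.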